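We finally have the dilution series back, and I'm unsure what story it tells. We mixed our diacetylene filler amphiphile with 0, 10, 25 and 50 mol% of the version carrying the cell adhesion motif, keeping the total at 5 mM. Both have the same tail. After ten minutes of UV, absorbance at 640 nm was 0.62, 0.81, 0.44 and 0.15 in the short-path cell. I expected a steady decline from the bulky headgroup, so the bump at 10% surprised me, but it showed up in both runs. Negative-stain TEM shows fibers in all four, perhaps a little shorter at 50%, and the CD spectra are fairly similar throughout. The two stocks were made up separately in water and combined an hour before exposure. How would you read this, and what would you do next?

I would read the bump as probably real. A little adhesion amphiphile may ease the packing into a better geometry for polymerization, while more crowds and disrupts it. Any charged residues in the motif could matter as well as its bulk. Similar CD and TEM results fit this, since polymerization responds to changes too small for either to detect.

The main uncertainty is mixing, because separate aqueous stocks may already contain fibers that exchange slowly. However, independent filler fibers would give roughly 0.56, 0.47 and 0.31, so your 10% and 50% results suggest the components do interact.

I would proceed in this order:

1. Compare full spectra, subtracting unexposed blanks. Scattering could inflate the 10% reading, and red polymer near 540 nm could explain low values at 50%.
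2. Mix both components in HFIP, dry thoroughly, rehydrate and age identically, alongside your current method. Use fresh stocks at 0, 5, 10, 15, 25, 50 and 100%, in triplicate. A surviving bump supports a composition effect, while its loss points to mixing history.
3. Match the pH throughout, since residual acid in one stock could produce the same pattern. For acidic peptides, start at 7, as either too little or too much charge can reduce polymerization. The optimum may shift with the blend, so check absorbance after UV at a pH on either side.
4. Sample at 0.5, 1, 2, 5, 10 and 20 minutes of UV to separate faster polymerization from a higher plateau or overexposure.

If you simply need a formulation for cells, take 10% forward and check adhesion against the filler alone.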